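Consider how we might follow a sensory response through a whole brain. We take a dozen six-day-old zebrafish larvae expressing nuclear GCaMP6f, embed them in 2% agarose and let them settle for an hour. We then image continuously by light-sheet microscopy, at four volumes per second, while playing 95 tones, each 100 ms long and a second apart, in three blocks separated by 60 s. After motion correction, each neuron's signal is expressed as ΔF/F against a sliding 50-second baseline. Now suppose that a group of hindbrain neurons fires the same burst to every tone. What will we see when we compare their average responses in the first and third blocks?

A neuron in this group has had an hour to recover from embedding, in a larva small enough to obtain oxygen by diffusion through the agarose. Once the tones begin, each burst admits the same amount of calcium. Nuclear GCaMP6f reports this slowly, over seconds, so the fluorescence has not fully fallen when the next tone arrives, and it builds to a plateau with small ripples. Even if each block contains 95 tones, the whole sequence lasts only about seven minutes, so the cell should still be healthy at the end.

Throughout those minutes, the light sheet bleaches some of the indicator, which could make later responses look adapted. However, losing a fraction of the molecules reduces the resting fluorescence and the evoked increase together, and the sliding baseline follows that slow decline. A nucleus going from 100 to 110 units early on, and from 80 to 88 later, gives 10% both times. Only background that does not bleach in step spoils the cancellation. As a rough illustration, if stable background supplied a fifth of the resting signal and the indicator bleached by 10%, the response would fall by about 2% of its value. Convincing false adaptation would require much heavier bleaching than a brief light-sheet recording usually causes.

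The cell might also carry its history into the next block. Yet 60 seconds of silence is many indicator decay times and is longer than the baseline window, so both calcium and baseline can reset. Within a block, the baseline absorbs some of the plateau and understates the response, but it does so equally each time, provided that the recording includes quiet periods before the first block and after the last.

The average responses in the first and third blocks should therefore be essentially the same in size and shape, even if the raw fluorescence has dimmed slightly.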